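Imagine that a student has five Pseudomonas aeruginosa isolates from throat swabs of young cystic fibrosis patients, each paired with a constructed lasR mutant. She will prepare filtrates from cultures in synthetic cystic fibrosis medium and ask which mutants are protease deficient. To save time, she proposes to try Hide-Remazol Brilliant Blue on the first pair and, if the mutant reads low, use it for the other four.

**1. What would success with the first pair establish?**

It would show that hide detects the loss in that background under her conditions. Other isolates, even from the same kind of infection, can behave differently. In some, hide misses the loss although casein and elastin degradation fall by around two-thirds or more. Why it does so is unknown.

**2. What should she measure?**

She should test all five pairs on casein or elastin. For casein, she normalizes filtrates to harvest OD600, adds 30 µL to a 6 mm disk on skim milk agar, and incubates for 16 hours at 37°C. She subtracts 6 mm from each clearing diameter and compares mutant with parent. Heated filtrate provides an inactive control, and wild-type dilutions confirm that less activity gives smaller zones.

**3. What if a mutant clears much less milk but matches its parent on hide?**

Hide has missed the loss. She should call that mutant deficient in casein degradation and reserve hide for the pairs in which it also shows the drop.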